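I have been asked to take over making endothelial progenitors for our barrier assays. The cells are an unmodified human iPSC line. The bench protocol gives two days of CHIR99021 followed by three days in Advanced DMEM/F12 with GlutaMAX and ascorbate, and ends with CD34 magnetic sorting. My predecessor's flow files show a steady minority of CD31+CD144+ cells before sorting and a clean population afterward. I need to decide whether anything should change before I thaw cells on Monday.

Most people would simply follow the established recipe, and I should check whether there is any reason not to. I know of one setting where this medium is a poor choice. When doxycycline-induced ETV2 alone converts pluripotent cells, Advanced DMEM/F12 leaves most of them unconverted, partly because it contains insulin. For that job I would seed to near confluence and induce in plain DMEM/F12, accepting cell loss in exchange for over 95% purity in three days.

Our line has no transgene, though. CHIR99021 takes these cells through mesoderm by activating Wnt signaling, and the medium and seeding density were chosen for that route. A minority of endothelial cells before sorting is normal here, which is why the protocol ends with a sort. Advice about direct ETV2 induction gives me no grounds to remove nutrients or crowd the wells.

I will keep the medium, density and timing as written. On day five I will stain for CD31 and CD144 before and after sorting, and check that my numbers resemble the earlier runs.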